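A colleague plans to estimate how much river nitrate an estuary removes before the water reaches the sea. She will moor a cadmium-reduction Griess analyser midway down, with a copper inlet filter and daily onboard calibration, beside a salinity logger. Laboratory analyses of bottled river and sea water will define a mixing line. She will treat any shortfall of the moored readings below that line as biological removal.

The moored samples will pass through copper, while those defining the mixing line will not. A copper filter takes away a fifth to most of a Griess analyser's signal in estuarine water, and her calculation would count that loss as biology. The field bias is known from a single estuarine system, but it is large enough to create an apparent nitrate sink where none exists.

Daily calibration cannot expose it, since the standard never crosses the filter. Feeding clean standards through the inlet is also inadequate, because with cadmium they can read correctly. The error tends to increase with salinity, so it would distort the very curve she wants to interpret, and a fixed correction would not help.

She should use a 0.45 µm polyethersulfone filter, with plastic housing and guard for good measure. Any unavoidable copper fitting needs comparing with plastic in newly sampled site water from both ends of the tide. I would approve the plan once the intake is plastic, with removal calculated only from data collected that way.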